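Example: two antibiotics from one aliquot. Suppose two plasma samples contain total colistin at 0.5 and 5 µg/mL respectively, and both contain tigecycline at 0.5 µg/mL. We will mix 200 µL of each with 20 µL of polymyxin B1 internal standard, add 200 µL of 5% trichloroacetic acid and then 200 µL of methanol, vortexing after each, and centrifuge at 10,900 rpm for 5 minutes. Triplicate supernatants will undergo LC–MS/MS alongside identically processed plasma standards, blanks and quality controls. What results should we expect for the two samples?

Both drugs bind plasma proteins, so some could be carried into the pellet. Here, however, the acid denatures the binding proteins and leaves both drugs positively charged and soluble, while methanol weakens hydrophobic binding. Any constant fractional loss also occurs in the plasma standards and is calibrated out, and polymyxin B1, a close relative of colistin, further corrects for its recovery. To distort the comparison, recovery would have to change markedly with concentration. That is unlikely when colistin is at most about 4 µM, against roughly 600 µM albumin, and the standards would share that behaviour anyway.

The samples should therefore read about 0.5 and 5 µg/mL for total colistin, taken as the sum of colistins A and B, preserving the tenfold difference. Tigecycline should read about 0.5 µg/mL in both, since it is monitored through its own mass transition. Triplicates should agree within roughly 10–15%, and blanks should show no meaningful analyte peaks. The 3.1-fold dilution needs no separate correction because the standards undergo it too.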